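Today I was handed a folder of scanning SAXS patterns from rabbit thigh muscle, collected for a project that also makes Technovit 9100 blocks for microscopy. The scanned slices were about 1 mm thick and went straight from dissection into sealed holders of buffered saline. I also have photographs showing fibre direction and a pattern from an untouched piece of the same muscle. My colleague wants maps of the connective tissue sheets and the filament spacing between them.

These patterns come from two kinds of order. The hexagonal myofilament lattice gives the equatorial (1,0) and (1,1) peaks, while the axial repeat of collagen gives a meridional series. Preparation can change either, so I need to know what had happened to the tissue when the beam reached it.

Had these slices been fixed and embedded in Technovit 9100, I would look for muscle peaks at roughly 1.4 times native q and allow for the collagen peaks being gone. But mine were fresh and in saline. The resin blocks are separate material, so ordinary native windows are right.

I'll begin with the untouched piece, since even fresh tissue sometimes shows no muscle peaks. If they are there, I'll use their positions directly as starts, probably around 0.17 and 0.30 nm⁻¹. Next I'll sum equatorial sectors from the scans to refine those values. Each pixel then gets two Gaussians and a background, with plenty of room for centres and widths to vary. I'll convert the centres with d = 2π/q.

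For the connective tissue, I'll sum meridional profiles and confirm the series at q = 2πn/D, expecting D close to 67 nm. The third order sits awkwardly near the muscle (1,1) peak, so I'll fit the fifth and sixth, at about 0.47 and 0.56 nm⁻¹. Their intensity can outline the sheets in the usual way. If the sixth grows relative to the fifth somewhere, I'll ask whether a holder leaked and let the slice dry.

My last check is that the muscle peak positions differ by a factor near √3 and that their scattering lies at right angles to the photographed fibres. Then I can send over both maps, labelled as fresh tissue in saline, with no shrinkage factor applied.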